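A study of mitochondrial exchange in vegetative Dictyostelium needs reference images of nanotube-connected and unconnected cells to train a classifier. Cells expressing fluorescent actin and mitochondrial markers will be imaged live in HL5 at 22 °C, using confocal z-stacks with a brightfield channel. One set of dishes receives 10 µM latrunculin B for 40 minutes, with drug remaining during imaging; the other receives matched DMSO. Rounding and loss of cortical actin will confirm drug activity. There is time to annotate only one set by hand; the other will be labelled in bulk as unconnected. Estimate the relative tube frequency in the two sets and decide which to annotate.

Labelling a whole set as unconnected is safe only if tubes are rare in it, and the reason to expect that of latrunculin comes from cultured mammalian cells. Those cells move slowly, their nanotubes are commonly built and supported by actin, and blocking polymerisation reduces the number formed. Even there, existing tubes can outlast the treatment.

Vegetative Dictyostelium differs in a way that could reverse the effect. These amoebae crawl at several micrometres per minute and continually make and break contacts, so actin-driven movement and cortical tension should quickly snap or retract a connection. Latrunculin removes those forces. Cells that round up can leave membrane strands attached to their neighbours, dividing cells can remain bridged, and membrane without a supporting cortex is easier to draw into tubes. Microtubules also remain available to support extensions. Forty minutes in the drug could therefore let connections accumulate.

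Your activity check cannot distinguish these possibilities, because rounding and loss of cortical actin would occur either way. Nor would an empty actin channel establish absence, since a surviving tube might show only in brightfield or through a mitochondrion inside it. Recovery after washout is ruled out because the drug stays on, live imaging avoids breakage during fixation, and matched DMSO covers the solvent.

My estimate is that tubes will be uncommon in DMSO and more frequent in latrunculin, plausibly severalfold, although this is a mechanistic argument and the size is much less certain than the direction. Bulk labelling the treated cells thus risks teaching the classifier that your best examples are negatives.

I would annotate the latrunculin set by hand, using brightfield through the stacks, and bulk label the DMSO set. Include the treated cells you mark as unconnected among the negatives, so that roundness alone cannot predict a connection. Before committing, spend a few minutes on several fields from each set. If tubes are clearly commoner in DMSO, swap the assignment, and if they are common in both, train only on the annotated set.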